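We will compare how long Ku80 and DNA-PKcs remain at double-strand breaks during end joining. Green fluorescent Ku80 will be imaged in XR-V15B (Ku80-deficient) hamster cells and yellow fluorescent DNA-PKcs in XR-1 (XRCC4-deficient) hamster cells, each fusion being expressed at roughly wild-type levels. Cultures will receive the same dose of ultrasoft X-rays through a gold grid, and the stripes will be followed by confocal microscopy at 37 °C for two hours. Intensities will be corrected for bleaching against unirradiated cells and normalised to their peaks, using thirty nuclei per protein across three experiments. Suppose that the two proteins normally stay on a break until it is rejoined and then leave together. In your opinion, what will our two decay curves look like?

If both proteins leave when a break is rejoined, each curve reports the rejoining rate of its host cell. The curves should then match only if the two hosts repair equally well.

In XR-V15B, tagged Ku80 replaces the missing subunit and restores end joining. In XR-1, tagged DNA-PKcs does nothing to replace XRCC4, which is needed to stabilise and deliver ligase IV. Ku and DNA-PKcs still load onto ends there, but normal ligation fails. This is a large difference: competent cells rejoin most breaks with a half-time of roughly tens of minutes, whereas XRCC4-deficient cells leave many open for hours. Resection and backup joining will remove some complexes, but too slowly to close the gap within two hours. Normalising to the peak cannot correct it.

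Exchange of bound molecules with the free pool might seem able to erase the stripes anyway. However, departing molecules are replaced by equally fluorescent ones while the break persists, so intensity still tracks occupied ends.

The Ku80 curve should therefore fall substantially, to perhaps a fifth to a third of its peak by two hours as a rough estimate, while DNA-PKcs should stay high and decline only slowly. DNA-PKcs will appear to remain longer, although the cause is the host's ligation defect. For a valid comparison, DNA-PKcs should be imaged in complemented DNA-PKcs-deficient cells such as V3, or in XR-1 with XRCC4 restored. With repair intact in both hosts, the curves should decay approximately together.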